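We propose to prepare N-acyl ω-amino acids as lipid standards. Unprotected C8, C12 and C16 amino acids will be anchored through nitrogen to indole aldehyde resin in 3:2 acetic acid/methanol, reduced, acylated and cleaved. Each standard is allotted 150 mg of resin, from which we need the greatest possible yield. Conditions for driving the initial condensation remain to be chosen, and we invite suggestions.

Reviewer's comment: The open step requires removing a by-product in the presence of two reactive partners. One can trap a by-product physically or destroy it chemically, and the chemical route carries the risk that the partners get attacked as well.

Here the by-product is water, and the acidic solvent will tempt you towards trimethyl orthoformate. It might react with your amine or convert the aldehyde to an acetal. That explanation is conjecture, but the limited evidence points to about a third of the loading that sieves provide. Every empty site is lipid standard that you won't recover.

Please keep the free amino acids and the solvent, and specify a large excess of 3 Å molecular sieves in spite of the acid. Each resin portion needs 5 g of beads in 5 mL of anhydrous methanol, plus 20 equivalents of amino acid fully dissolved in 7.5 mL of acetic acid, shaken for 18 hours at 37 °C. State that the suspension will be decanted from the sieves before its 18-hour reduction with 30 equivalents of NaBH3CN, vented in a hood because of hydrogen and HCN. Since the advantage may vary with chain length, measure all three loadings separately.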